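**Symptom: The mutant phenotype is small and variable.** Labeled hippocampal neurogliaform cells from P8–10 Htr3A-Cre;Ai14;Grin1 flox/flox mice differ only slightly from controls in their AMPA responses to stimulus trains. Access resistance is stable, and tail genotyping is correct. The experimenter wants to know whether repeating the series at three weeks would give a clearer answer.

The driver is the clue. Unlike Nkx2.1-Cre, Htr3A-Cre abolishes synaptic NMDA current in only about one labeled cell in four, and roughly half look normal. Expect the same dilution at three weeks.

**Remedy:** With inhibition blocked, measure each cell's AMPA peak at −70 mV, then block AMPA receptors and measure its NMDA peak at +50 mV. Separate cells whose NMDA/AMPA ratio falls below the age-matched control minimum, and compare their train responses with those of escapers in the same slices. Tally your own proportions, because the supporting evidence is limited.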